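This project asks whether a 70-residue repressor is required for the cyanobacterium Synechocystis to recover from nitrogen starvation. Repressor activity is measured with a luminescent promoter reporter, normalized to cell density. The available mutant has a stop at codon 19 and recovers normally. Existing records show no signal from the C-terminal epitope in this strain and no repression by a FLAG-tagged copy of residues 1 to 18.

The primary comparison will be between the untagged codon 19 allele and a strain that makes no product from this reading frame. The FLAG result will not be used to classify the allele, because eight added residues could inactivate an 18-residue peptide that otherwise represses normally. The blot cannot detect that peptide. Support for such interference is limited, so we will check it using constructs that differ only in the tag.

The null will carry a stop at codon 2, with downstream in-frame starts removed and overlapping genes preserved. After confirming complete segregation, we will measure wild type, mutant, null and an empty-vector control in the same runs, using independent cultures.

Retained activity will be calculated as (null − mutant)/(null − wild type) and reported with a confidence interval, provided null and wild type clearly differ. Estimates near zero will support loss of repression, and those near or above one will indicate that it persists.

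Requirement will be judged from recovery of the null. If it alone recovers poorly, we will test rescue by the untagged peptide. If it recovers normally, we will report the repressor as dispensable under these conditions.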